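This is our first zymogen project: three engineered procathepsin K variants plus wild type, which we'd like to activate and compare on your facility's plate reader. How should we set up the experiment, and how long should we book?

I'd book two hours for a wild-type pilot, then a half day for the comparison, with two further sessions for repeats, ideally using independent preps.

Activate at pH 4.0 in 100 mM sodium acetate with 2.5 mM each of EDTA and fresh DTT. Start at room temperature and assay samples at 0, 15, 30, 60 and 120 minutes, saving some for a gel to follow conversion to the roughly 24 to 27 kDa mature enzyme. Give each variant its own time course and use it at peak activity, since cathepsin K digests itself. If one stalls, try longer, 37 °C, or a little pepsin followed by pepstatin.

Assay 100 µL in black 96-well plates at pH 5.5, with the same additives plus 0.01% Brij-35. Start with about 1 nM enzyme and eight Z-Phe-Arg-AMC concentrations from 1 to 100 µM, keeping DMSO constant. Read every 30 to 60 seconds for 15 minutes at 25 °C, with excitation near 360 nm and emission near 460 nm. Triplicates fit on two plates, each carrying wild type, substrate blanks, E-64 controls and AMC standards at one fixed gain.

Titrate each activated prep with E-64 and calculate kcat and Km from initial rates using that active concentration. Otherwise, a variant that simply activates poorly will look like a poor catalyst.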